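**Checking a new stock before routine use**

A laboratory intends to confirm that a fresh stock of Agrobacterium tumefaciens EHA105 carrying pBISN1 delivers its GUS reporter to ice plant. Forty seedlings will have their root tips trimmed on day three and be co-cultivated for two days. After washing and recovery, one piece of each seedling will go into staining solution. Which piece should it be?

Expression in these seedlings shows up at a distance from the injury. Trimming the root tip at three to five days boosts the percentage that stain with this strain and vector, but cotyledons carry most of the staining, hypocotyls stain less often, and roots show none. Testing the trimmed end could thus condemn a good stock, and a colorless root is no evidence of failed delivery.

A different construct or detection method would call for assaying equal amounts of each organ first. For this check, trim the roots and put the cotyledons in the stain.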